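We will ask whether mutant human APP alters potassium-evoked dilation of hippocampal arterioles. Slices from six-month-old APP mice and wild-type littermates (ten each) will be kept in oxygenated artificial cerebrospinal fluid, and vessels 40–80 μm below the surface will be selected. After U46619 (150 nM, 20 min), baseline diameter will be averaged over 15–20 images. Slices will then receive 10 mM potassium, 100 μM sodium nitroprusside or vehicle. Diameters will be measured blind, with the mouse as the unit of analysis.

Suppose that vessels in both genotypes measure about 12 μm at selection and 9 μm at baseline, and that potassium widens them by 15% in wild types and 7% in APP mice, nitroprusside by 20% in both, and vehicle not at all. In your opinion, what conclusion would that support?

Your first concern might be whether the vessels have equal room to dilate. Both genotypes constrict from 12 to 9 μm, so they start with the same 25% constriction and could widen by about 33% before regaining their original diameter. Potassium takes wild types to about 10.35 μm and APP vessels to 9.63 μm, while nitroprusside takes both to 10.8 μm. The APP response therefore uses only about a third of the dilation those vessels demonstrably can produce, so a mechanical ceiling cannot explain it. The flat vehicle response also rules out appreciable fading of U46619 tone.

The genotype difference is only about 0.7 μm, which is close to optical resolution. However, shifts in a vessel's edges can be located more finely than that with averaging, and blind measurement makes a genotype-specific error unlikely. The matching nitroprusside responses also argue against your systematically underreading dilation in APP tissue.

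Slower potassium delivery in APP slices is another possibility, but diffusion over 40–80 μm takes roughly seconds to tens of seconds, against an application that would normally last minutes. Tissue buffering adds some delay, but the bath continually replenishes potassium, so access would need to be many times slower to halve a sustained response. At 10 mM, you are also in the range that activates inward-rectifier channels and the sodium pump, below the roughly 20 mM at which depolarisation begins to favour constriction.

Assuming the difference holds across mice, I would conclude that mutant APP roughly halves potassium-evoked dilation of hippocampal arterioles in slices at six months, while the capacity to dilate to a strong nitric oxide stimulus is preserved. That points to impaired potassium sensing or signalling rather than a general inability to relax. Reduced inward-rectifier function is a plausible mechanism, which comparing barium sensitivity would test, but these data do not identify the channel or cell type.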